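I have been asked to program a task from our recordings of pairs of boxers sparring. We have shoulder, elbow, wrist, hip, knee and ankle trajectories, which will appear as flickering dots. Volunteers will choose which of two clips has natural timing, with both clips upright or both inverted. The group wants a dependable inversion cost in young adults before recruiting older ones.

What has to differ between my alternatives? Delaying an entire arm leaves a perfectly good jab. Both clips would probably still look human and suffer similarly from inversion, leaving a threshold ratio near one. I need the wrist out of step with its own elbow and shoulder. That should bring the inverted-to-upright ratio near two.

All figures will be headless, with three randomly chosen limbs. For the foil, I'll take an independent segment of S = 1.5 seconds and sample three time offsets uniformly within ±kS/2. Every limb reuses that trio, shuffled anew across its three joints. Each joint is drawn at t plus its offset, so I need spare recording at both ends. Separate staircases on the strength k will give me 75 percent thresholds for each orientation.

Reusing the trio also buys me a matched control, with one offset per whole limb. Inverted thresholds should agree across schemes; otherwise I'll look for low-level cues or unequal scrambling. The evidence is narrow, so switching to steady dots would mean piloting both versions.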